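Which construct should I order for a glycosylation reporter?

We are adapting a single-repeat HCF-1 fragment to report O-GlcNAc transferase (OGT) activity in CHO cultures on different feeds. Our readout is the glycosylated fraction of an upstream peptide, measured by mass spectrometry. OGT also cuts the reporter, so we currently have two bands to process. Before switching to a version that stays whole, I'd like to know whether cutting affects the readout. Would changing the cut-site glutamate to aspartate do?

**Best answer:** Order a docking mutant, with repeat threonines 17, 19, 21 and 22 changed to alanine and glutamate 10 untouched. Add a complete repeat deletion to confirm it. Both prevent cutting, while the upstream region still recruits OGT.

Even aspartate can lower your readout for a reason unrelated to cutting: it leaves an uncleavable docking site that probably sequesters the enzyme. That effect's size is poorly established, so run replicates if you include it.

Check that both new constructs stay whole. If their glycosylation matches both original bands, cutting has little influence.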